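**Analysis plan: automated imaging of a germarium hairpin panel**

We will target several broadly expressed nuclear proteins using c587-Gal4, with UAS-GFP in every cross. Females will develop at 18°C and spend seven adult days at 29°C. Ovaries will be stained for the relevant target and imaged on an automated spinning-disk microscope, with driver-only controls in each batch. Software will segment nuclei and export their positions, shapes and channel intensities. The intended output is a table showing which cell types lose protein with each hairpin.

Measure the target in every cell type, without filtering nuclei by GFP. A GFP filter would discard cells in which weak or earlier Gal4 activity has caused silencing. For strong hairpins with c587, we expect cap cell depletion in addition to escort and early follicle cell depletion, even on this schedule.

1. Assign cell identities from position and shape. Validate the assignments in samples carrying PZ1444, which labels cap and escort cells independently of Gal4.
2. Within each batch and cell type, divide background-subtracted knockdown intensity by background-subtracted control intensity. Matching types matters because cap cells may start with less protein.
3. Use germ cells as the staining reference where they express the target. Cap cells will not serve as a reference.
4. Confirm each map with an independent hairpin, and stain unshifted females to detect earlier depletion.
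5. List the terminal filament as presumably retaining protein but unverified until scored.

The evidence for cap cell depletion is qualitative and covers few proteins, so we will assume no percentage. Weak hairpins or stable targets may spare these cells.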